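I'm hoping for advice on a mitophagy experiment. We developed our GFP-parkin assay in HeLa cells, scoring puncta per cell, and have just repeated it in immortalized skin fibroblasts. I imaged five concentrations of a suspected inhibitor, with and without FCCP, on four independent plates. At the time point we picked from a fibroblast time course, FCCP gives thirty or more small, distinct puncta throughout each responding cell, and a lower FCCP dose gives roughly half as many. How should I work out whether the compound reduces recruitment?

Your existing score is appropriate. The thing to ask after changing cell type is whether more recruitment still produces more objects. It may not in cells that pack parkin into one or two large clusters. Partial inhibition leaves those clusters smaller and fainter but still present, so total area and punctum-to-cytoplasm intensity have to take over. Your fibroblasts form dozens of distinct puncta whose number follows the FCCP dose, so that concern does not apply.

I would proceed as follows.

1. Look over the outlines on a few control fields, then fix the segmentation settings for the whole experiment.
2. Count puncta in every cell, including zeros, and take the mean for each well.
3. Plot that mean against inhibitor concentration, with and without FCCP. Compare against vehicle within each plate, and use the four plates as replicates.
4. Make the routine checks of cell survival and mitochondrial appearance.

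A dose-dependent fall in counts in otherwise healthy wells supports reduced recruitment at your chosen time. A later time point would help tell a delay from a lasting block.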